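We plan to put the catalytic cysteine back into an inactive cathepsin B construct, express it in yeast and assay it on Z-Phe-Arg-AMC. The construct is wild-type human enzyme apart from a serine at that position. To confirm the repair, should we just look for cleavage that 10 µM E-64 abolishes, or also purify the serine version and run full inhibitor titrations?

Best answer: The simple test will do, once you check what it assumes. It demands inhibitor binding as well as catalysis, and a test with two demands misses anything that meets only one. Staining for the copper pump ATP7A, for example, can miss plentiful protein that isn't also concentrated in the Golgi.

Naturally inactive cathepsin B paralogs can be missed that way. After repair they may cleave substrate yet resist E-64, possibly because of their other substitutions. Your construct has no others. Repairing it gives ordinary human cathepsin B, which E-64 readily inactivates. Preincubate with 10 µM for fifteen minutes beside a vehicle control, and expect near-complete inhibition.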